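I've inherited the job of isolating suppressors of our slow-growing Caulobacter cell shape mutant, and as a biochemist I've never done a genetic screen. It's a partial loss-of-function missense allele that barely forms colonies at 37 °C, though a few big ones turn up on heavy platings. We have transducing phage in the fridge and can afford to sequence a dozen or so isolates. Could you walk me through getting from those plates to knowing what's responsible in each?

The plan is to isolate independent suppressors, sequence them alongside the parent, and rebuild each candidate mutation to prove it is responsible.

Grow about 20 PYE cultures from separate colonies at your permissive temperature, usually 28 to 30 °C. Plate roughly 10 million and 100 million cells from each at 37 °C for three to four days. Keep one suppressor per culture, since colonies from the same culture may be siblings, and include a range of sizes. Streak twice, freeze immediately, and compare spot dilutions and cell shape with the parent and wild type, because growth can recover without shape.

Next, Sanger sequence your gene and its promoter. Drop true revertants and set aside second-site changes in the gene as candidate intragenic suppressors. Send eleven of the rest, plus your actual parent, for whole-genome sequencing at about 50-fold coverage. Run breseq against the appropriate reference, usually NA1000, and subtract the parent's variants. Expect only a few changes each, with independent hits in one gene or pathway being your best leads. Inspect coverage and new junctions too, since insertions or extra copies of your weak allele can suppress without any SNP.

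To test a candidate, introduce it into the original mutant using pNPTS138 with 500 to 800 bases of homology on each side. Select on kanamycin, counterselect on 3% sucrose, and genotype the colonies. Build strains at the permissive temperature and test two or three independent constructs, so that fresh suppressors don't fool you. Rescue at 37 °C shows that the change is sufficient. A deletion that also rescues indicates loss of function, and putting the change into wild type reveals its own phenotype.

Your phage, presumably ΦCr30, is most useful when an isolate has several candidates or none. Transduce in a resistance marker near a suspect locus from a strain without the suppressor, and score about 50 transductants. If some become temperature sensitive again, the suppressor is linked. Ask a Caulobacter lab for the mapped marker collection, and UV-treat lysates to limit killing.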